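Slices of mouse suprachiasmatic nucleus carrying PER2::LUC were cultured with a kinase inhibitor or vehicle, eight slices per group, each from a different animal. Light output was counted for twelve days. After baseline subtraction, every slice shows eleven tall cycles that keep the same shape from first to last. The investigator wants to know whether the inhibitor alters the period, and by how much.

Start with what sets the time of a landmark, such as a peak. In cycle n it occurs at

tₙ = t₀ + nτ + dₙ,

where τ is the period and dₙ is the displacement due to waveform and noise. Averaging the intervals between N landmarks gives

estimated period = τ + (d_last − d_first)/(N − 1).

The second term matters when a rhythm has a few shallow cycles that change shape. With N = 3, a two-hour displacement produces a one-hour error. Peaks, troughs and crossings can move differently, even reversing an apparent treatment effect, so such data require comparing each of them with a cosine fit.

These slices, however, keep their shape for eleven tall cycles. The waveform contributes equally to d_first and d_last and cancels, while the remaining timing noise is divided by ten. All landmarks therefore track the same period, and one estimator is enough.

Fit y = A·exp(−kt)·cos(2πt/τ + φ) to each baseline-subtracted trace. Compare τ between groups with Welch's t-test, and report the difference with its 95% confidence interval.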